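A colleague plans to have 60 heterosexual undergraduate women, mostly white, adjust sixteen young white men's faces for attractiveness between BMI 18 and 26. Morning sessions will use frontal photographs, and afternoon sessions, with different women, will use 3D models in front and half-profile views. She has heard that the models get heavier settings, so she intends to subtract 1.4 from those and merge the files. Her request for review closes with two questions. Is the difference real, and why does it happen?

Yes, it is real. With faces and raters like hers, photographs get slimmed by just over one BMI unit, while two-view models end up near the starting weight, some 1.4 units higher.

Why it happens is unsettled. Seeing a face partly from the side may give weight cues that change what looks best. It is also possible that rendering and landmarking make weight less relevant to attractiveness, so that responses simply average out at mid-slider. Both would give a mean near 22.

Her subtraction is a reasonable advance guess, but merging on that basis assumes an offset she could measure. Every woman should adjust all sixteen faces both ways, in randomized blocks, and the paired differences should be averaged. A second range, say 16 to 24, would show whether settings track the centre, which would point to indifference or range bias. Front-only models would show what the extra view contributes.

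I recommend that she adopt the paired design and test each format against 22 without subtracting anything.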